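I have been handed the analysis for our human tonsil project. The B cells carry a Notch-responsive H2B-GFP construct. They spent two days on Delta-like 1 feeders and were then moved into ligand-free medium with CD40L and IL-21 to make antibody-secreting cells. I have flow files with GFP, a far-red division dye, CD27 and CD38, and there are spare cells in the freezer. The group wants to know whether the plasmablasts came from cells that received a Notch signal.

What catches my eye is that these cells change identity between making the label and being measured. I could multiply GFP by two per division, but that assumes dilution is the only loss. In mouse B cells with H2B-Venus, cells further toward the plasma cell fate are more often dim at equal division number. About half of marginal zone cells also start dim despite high Hes1, and those appear more primed to differentiate. My calculation could therefore label signaled founders as unsignaled.

That evidence is correlative and from one mouse line, so I need to validate our construct.

First, I will compare GFP-low fractions across CD38 bins within one division peak. A rise could reflect extra loss or dim founders differentiating more readily. To separate these, I will repeat the feeder step, sort bright and dim cells, measure HES1 and DTX1, and culture each fraction separately. Dilution predicts background-subtracted GFP of F0/2^n after n divisions from starting value F0. Lower values suggest extra loss, provided the prediction exceeds background. Until then, I will record dim plasmablasts as having unknown Notch history.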